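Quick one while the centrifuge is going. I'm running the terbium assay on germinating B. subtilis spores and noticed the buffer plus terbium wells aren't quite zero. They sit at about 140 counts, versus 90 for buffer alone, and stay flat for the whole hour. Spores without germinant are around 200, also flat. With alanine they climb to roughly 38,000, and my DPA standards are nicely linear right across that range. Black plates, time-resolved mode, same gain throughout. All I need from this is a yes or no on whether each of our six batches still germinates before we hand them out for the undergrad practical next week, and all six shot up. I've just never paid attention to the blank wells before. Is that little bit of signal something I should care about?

No, that little signal is normal, and all six batches are germinating. Terbium luminesces weakly even without DPA, so it should read slightly above buffer alone. Those extra 50 counts are about 0.1% of your alanine signal. The spores without germinant are a touch higher, probably from a trace of free DPA, and their flat trace shows that they aren't germinating on their own. You can subtract that control if you plot the curves, but it won't change your answer.

Go ahead and hand them out. Keep the stocks in water at 4°C until the practical, and give the students the same alanine concentration and any heat activation step you used today, so they see the same clear rise.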